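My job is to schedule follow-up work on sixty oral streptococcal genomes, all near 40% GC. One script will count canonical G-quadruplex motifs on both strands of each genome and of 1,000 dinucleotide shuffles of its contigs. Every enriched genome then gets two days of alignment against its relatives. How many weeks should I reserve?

Inconsistent counting would be my first fear, but the same script handles everything. What about the way real and control sequences differ in evenness? When a score responds to a side trait, selecting high scorers selects that trait too. In visual search, easily distracted people seem better at learning to ignore a location, partly because they have more distraction to overcome.

My side trait is clumped guanine, which yields disproportionately many motifs by chance. Contig-wide shuffling removes the clumps from the controls alone. I could spend months aligning genomes that are merely patchy.

So the calendar depends on the scale of the null. Low-GC genomes often carry motifs in G-rich stretches of a kilobase or more, and I should expect most enrichment calls to disappear when those are preserved. I'll shuffle dinucleotides within 1-kb windows, rejoin them in order and scan, 1,000 times per genome, with a 200-bp sensitivity run. Then I'll book two days for each genome that passes at 1 kb.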